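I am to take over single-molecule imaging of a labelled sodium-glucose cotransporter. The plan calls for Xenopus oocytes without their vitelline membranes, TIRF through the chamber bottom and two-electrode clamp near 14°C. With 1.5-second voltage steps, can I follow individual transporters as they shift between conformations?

Above all, I must coat the glass with polyethylenimine. Without it, the membrane I'm imaging charges slowly and makes the transporters look slower than they are. With it, the underside follows much faster and TIRF still resolves spots. Each clean coverslip gets half an hour in the roughly 750,000 molecular weight polymer, about 8.6 mg/mL in saline, then extensive saline rinses, and stays wet. Fast rates would need a di-8-ANEPPS check of clamp speed first. I'll stay with 1.5-second steps and verify that my averaged traces reproduce the macroscopic signal.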